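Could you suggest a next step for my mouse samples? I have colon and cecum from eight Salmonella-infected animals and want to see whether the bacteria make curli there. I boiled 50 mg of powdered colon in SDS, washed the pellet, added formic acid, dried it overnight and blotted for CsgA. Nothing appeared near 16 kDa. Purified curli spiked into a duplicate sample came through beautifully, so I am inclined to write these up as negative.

Your spike consists of purified fibers, which may come apart much more readily than curli formed within tissue. One acid exposure could release the spike while leaving essentially all the native material stuck in the well.

Make new washed pellets, including cecum, which often gives stronger bands.

1. Under a fume hood, mix each pellet into 500 µL of 90% formic acid.
2. Hold it at −80°C for an hour, then lyophilize for 24 hours on an acid-compatible system.
3. Do both steps twice more with new acid.
4. Take up the residue in 50 µL of 1× SDS sample buffer, spin for 2 minutes at 25,000 × g, and load 20 µL straight away without boiling.
5. Transfer with the stacking gel and wells in place.

Look for CsgA at 15–17 kDa and at twice that size. If only the well stains, and identically handled uninfected tissue is clean, continue the cycles before scoring. Support for exactly three is limited. Check bacterial counts too, since lightly colonized mice may fall below detection.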